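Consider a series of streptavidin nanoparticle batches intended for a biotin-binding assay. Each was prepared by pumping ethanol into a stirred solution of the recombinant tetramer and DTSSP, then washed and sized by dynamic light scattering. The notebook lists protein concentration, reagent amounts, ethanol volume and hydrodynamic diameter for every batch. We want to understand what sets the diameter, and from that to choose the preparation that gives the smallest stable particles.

Begin with how a diameter arises. Ethanol lowers protein solubility, and molecules gather into clusters. At constant packing density, merging n equal clusters multiplies diameter by the cube root of n, so merging eight doubles it.

Now suppose that two touching clusters separate at rate s or become covalently joined at rate kC, where C is the DTSSP concentration. The fraction of contacts locked in is kC/(kC + s). It is zero without crosslinker and rises with dose. The expectation that extra DTSSP stops growth counts links within clusters and overlooks links between them. This bridging model is untested, and the upward trend is known from only one small tetramer, so take from it a direction rather than a predicted size.

It follows that C should be zero while ethanol crowds the protein, with fixation postponed until the particles are back in aqueous buffer:

1. Stir 1 mL of crosslinker-free protein, about 3 mg/mL in phosphate-buffered saline, at 600 rpm and room temperature. Deliver four volumes of absolute ethanol at 1 mL/min.
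2. Collect at 15,000 × g for 15 minutes. Sonicate into 1 mL of amine-free buffer, including about 3 mg/mL of any coating protein.
3. Stir with 5 mM DTSSP for one hour at 4 °C, then with 30 mM Tris, pH 7.4, for 15 minutes.
4. Collect at 20,000 × g for 30 minutes at 4 °C and redisperse by sonication.

To test the direction, or to obtain larger particles, vary early DTSSP in replicate at 4:1 ethanol against this baseline. Protein at P mg/mL with subunits of M kDa contains P/M millimolar subunits, so molar excess is C × M/P.

Finally, verify the assumptions. Bracket the ethanol ratio to confirm that its influence is weak. Compare distributions in one aqueous buffer, exclude clumping by electron microscopy, and check for monomers on a reducing gel. If protein recovery shows that unfixed cores dissolve, raise early C just enough to preserve them.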